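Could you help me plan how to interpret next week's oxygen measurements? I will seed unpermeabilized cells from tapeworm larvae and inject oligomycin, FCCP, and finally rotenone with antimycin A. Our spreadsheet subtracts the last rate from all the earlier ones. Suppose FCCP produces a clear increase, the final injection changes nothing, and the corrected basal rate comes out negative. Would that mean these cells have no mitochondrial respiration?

No. The FCCP response points to active mitochondria, and your last rate is background only if respiration really stopped. Intact cells from tapeworm larvae can respire despite rotenone and antimycin. The evidence is slim, limited to one *Echinococcus multilocularis* strain, and the cause is unknown, so test your own preparation.

Stimulate spare wells with FCCP, then add vehicle, your normal inhibitor dose or a tenfold dose. Follow them for an hour beside cell-free wells and mammalian cells given the same stocks.

If nothing responds, replace the stocks and inspect the injection. If your cells reach a clear lower plateau that an uncoupler cannot lift, subtract using those conditions.

If only the mammalian cells respond, remove the subtraction from your spreadsheet. Calculate (rate after FCCP − rate before) / rate before, provided the earlier rate is well above the cell-free signal, and compare with vehicle. Confirm uncoupling by reduced fluorescence of the membrane potential dye TMRE at the same FCCP concentration. Report that response, and leave absolute mitochondrial respiration as undetermined.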